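When comparing calcium responses between cells carrying a Cre-dependent Rosa26 GCaMP6f reporter, one expects even labeling and expects F/F0 to make resting brightness irrelevant. In mouse chromaffin cells with TH-Cre (Jax 008601), labeling is patchy and response size tracks resting brightness. In 1- to 2-day cultures stimulated with the nicotinic agonist DMPP (50 μM) at room temperature, barely fluorescent cells give a peak F/F0 seven- to eightfold smaller than bright cells, with nearly the same time to peak and half-width. Their traces are also noisy and bleach.

The patchy labeling depends on the driver and is already present in adrenal sections. TH-Cre coverage varies widely between cultures and can fall to about a tenth of chromaffin cells, whereas Sox10-Cre with the same reporter labels essentially all of them.

Weak GCaMP6f expression is a plausible but unproven explanation for the small ratios, since dim cells could instead have lower resting calcium and a smaller calcium rise. F/F0 cancels expression only when the indicator dominates the baseline, and subtracting cell-free background leaves cellular autofluorescence in F0. That could compress a dim cell's ratio without changing its timing.

Dim cells are a minority, perhaps a third in some TH-Cre cultures. Bright TH-Cre cells respond about as strongly as Sox10-Cre cells, so ordinary F/F0 analysis remains reasonable for them. The link between dimness and small ratios isn't established for other stimuli, live slices, intact animals, other TH-Cre lines or other indicators, but don't assume that those are free of it.

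1. Use Sox10-Cre (Jax 25807) for new chromaffin experiments. It gives complete labeling and consistently large responses, around fifteen times baseline. It also targets glia, which are present in slices but undetected in short-term cultures, so confirm cell identity in tissue. GFP and tyrosine hydroxylase immunostaining works for checking identity and coverage.
2. With existing TH-Cre recordings, group cells by resting brightness at identical settings, and report each group's counts, amplitudes and kinetics separately. Describe the groups as having high or low basal fluorescence.
3. If the difference matters to your conclusion, record the agonist response of dim and bright cells in one dish, saturate the indicator with ionomycin and high calcium, and subtract the signal of reporter-negative cells from all values. A much lower maximum in dim cells, with the agonist reaching a similar fraction of it, points to weak expression.

When a barely fluorescent cell gives a small F/F0 with normal kinetics, check its indicator level before concluding that it has a smaller calcium response.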